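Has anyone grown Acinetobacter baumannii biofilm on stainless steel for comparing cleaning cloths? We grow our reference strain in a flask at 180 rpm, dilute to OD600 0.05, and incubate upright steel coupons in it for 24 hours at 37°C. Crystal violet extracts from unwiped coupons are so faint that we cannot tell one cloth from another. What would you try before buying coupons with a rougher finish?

I would try leaving the starter flask unshaken. On glass, this species makes much more 24-hour biofilm when the inoculum grew statically. Setting the OD controls how much culture you add, but the cells retain the effects of their earlier growth. The benefit is not established for steel, so check it on your coupons.

Grow at least three independent starters without agitation and three at your usual speed, all in low-salt LB for about 24 hours at 37°C, in matching flasks and volumes. Mix at harvest and dilute each immediately to OD600 0.05. Incubate the coupons as usual, alongside blanks in sterile medium. Dry them, stain with 0.04% crystal violet for 20 minutes, wash, extract in 33% acetic acid, and read at 600 nm.

After blank subtraction, the ratio of static to shaken signal is your gain. If it is clearly above one and the scatter is small enough to distinguish cloths, use static starters for every cloth. Include a rinse-only control, because heavier staining does not guarantee firmer attachment.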